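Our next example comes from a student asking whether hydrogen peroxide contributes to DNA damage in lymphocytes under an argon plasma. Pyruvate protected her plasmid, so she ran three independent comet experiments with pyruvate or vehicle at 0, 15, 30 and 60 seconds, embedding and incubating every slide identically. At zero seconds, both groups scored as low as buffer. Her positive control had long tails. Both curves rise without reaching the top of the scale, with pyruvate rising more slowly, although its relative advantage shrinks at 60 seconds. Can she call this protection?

You will remember when this comparison goes wrong. A compound that protects naked DNA may injure living cells, and that injury conceals any benefit. Carboxy-PTIO can give lymphocytes about 60% comet damage before the plasma is switched on, and the same score afterwards. It appears harmless or protective in some other cells and assays, so with results that mixed, you always look at your own unexposed cells.

Now look at her zero-second slides. Those cells sat in pyruvate, in the same agarose, for the same time at the same temperature, and they matched buffer. So did the vehicle. Her positive control shows that the assay could reveal damage. The reagent is not raising her baseline, and she has no reason to dilute it, shorten the incubation or replace it. She can go ahead with the ordinary comparison.

First, she plots the raw scores against time, showing the variation among her three experiments. She has a normal starting point and a gentler climb, all within the range of the assay. That is protection.

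Second, she puts a number on it at each exposure. Take the pyruvate score, S, and subtract its starting value, S₀. Do likewise for vehicle, with V and V₀. The fraction prevented is 1 − (S − S₀)/(V − V₀). If the rise with pyruvate were half the rise with vehicle, for instance, protection would be one half. She calculates this within each experiment and reports the mean and spread.

Third, she keeps the exposure times separate. Protection by pyruvate tends to decline as exposure lengthens, so the weaker effect at 60 seconds does not undo the earlier points.

Last, she checks the identity of the species, because scavengers seldom have just one target. She could use catalase or measure peroxide in the treated liquid. So yes, pyruvate protects her cells, and if that check agrees, she can conclude that hydrogen peroxide contributes.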